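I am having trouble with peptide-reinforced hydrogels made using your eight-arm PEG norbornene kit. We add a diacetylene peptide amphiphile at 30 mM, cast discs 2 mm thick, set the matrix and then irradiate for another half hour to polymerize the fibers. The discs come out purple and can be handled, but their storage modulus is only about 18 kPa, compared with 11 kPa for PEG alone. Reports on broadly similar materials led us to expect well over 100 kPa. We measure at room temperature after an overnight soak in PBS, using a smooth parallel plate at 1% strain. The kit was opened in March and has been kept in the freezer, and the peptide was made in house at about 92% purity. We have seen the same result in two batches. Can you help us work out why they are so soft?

My best bet is incomplete fiber polymerization, since purple discs can be colored only near the surface.

1. Slice a disc. If the core is pale, cast at 0.5 mm and irradiate both faces at 254 nm, keeping them cool.
2. Soaking in PBS can soften these gels severalfold, partly through swelling, so measure before and after.
3. Smooth plates can slip and underread. Retest with sandpaper, light compression and a strain sweep from 0.01%.
4. Setting the PEG first may hinder fiber assembly. Assemble the fibers before curing, and check that the peptide isn't consuming thiol crosslinker by comparing swelling with PEG alone.
5. Acidifying to gel the peptide can reduce polymerization, probably by altering packing. The optimum varies, so compare pH 5, 7 and 9, and bring every component to whichever gives the strongest blue.

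Kit age and peptide purity are less likely causes. If nothing helps, try a crosslinker charged oppositely to the fibers or covalently linking them to the PEG, and check whether those reports quoted compressive modulus, roughly three times shear modulus.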